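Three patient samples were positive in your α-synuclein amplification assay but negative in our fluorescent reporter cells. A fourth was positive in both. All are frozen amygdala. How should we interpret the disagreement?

The likeliest explanation is that all four contain α-synuclein seeds, but three are below what your cells can detect. Amplification multiplies tiny amounts of seed in purified substrate, whereas cells need seeds to enter, escape degradation and recruit the reporter. This pattern is common, and a negative cell result doesn't overturn a reproducible amplification result.

I'd consider these explanations, in order:

- The three may simply have fewer seeds. Amygdala pathology can be sparse and patchy, particularly when it accompanies Alzheimer's disease. Endpoint titration in the amplification assay, using tenfold dilutions in quadruplicate, would show whether the fourth has much more.
- The fourth may contain a different strain. MSA seeds generally drive reporter cells much better than Lewy body seeds do. Similar titres with different cell responses would support this, although it wouldn't diagnose MSA, so check the neuropathology for glial inclusions.
- The preparation may be losing seeds or hindering delivery. Check cell health and spike a low dose of fibrils into each negative extract. If the spike is suppressed, dilute or clean up the extract.
- False amplification positives are less likely, provided that replicates agree and negative brain controls stayed flat. Late signals in only some wells warrant a repeat from fresh tissue.

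For the next attempt, I'd split one homogenate per case between both assays, since neighbouring pieces can differ considerably. Titrate one portion by amplification, and use the rest to make a washed, sonicated sarkosyl-insoluble fraction. Add that to the cells with lipid at three doses, with the fourth case and a control brain alongside. Include an A53T reporter if you have one, as E46K lines miss some strains. Staining adjacent tissue for pS129 gives an independent check, and primary neurons are the fallback if the cells remain negative.

Meanwhile, report the three as "amplification positive, with no cellular seeding detected under these conditions." The disagreement alone doesn't show that their aggregates are biologically inactive.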